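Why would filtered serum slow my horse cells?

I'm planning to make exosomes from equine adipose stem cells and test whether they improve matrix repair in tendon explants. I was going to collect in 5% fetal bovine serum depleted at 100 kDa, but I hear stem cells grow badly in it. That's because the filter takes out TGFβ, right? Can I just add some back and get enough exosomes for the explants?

Human adipose stem cells do grow poorly in that medium, and they yield fewer particles. The filter removes almost 90% of the protein and about half the TGFβ activity. That makes growth factor loss a good suspect, but it doesn't single out TGFβ. Other large molecules, including attachment factors, may matter, so I wouldn't bet your harvest on one supplement.

Try polyethylene glycol (PEG), which clears about as many particles and keeps the human cells growing. Add 50 mL of 50% w/v PEG 6000 to 200 mL of serum, store overnight at 4°C, then spin at 1,500 × g for half an hour. Use the sterile-filtered supernatant at 5%, counting that as 4% serum.

Horse cells may respond differently, so compare cell numbers at harvest in untreated, filtered and PEG-treated portions of your lot. Check particles against cell-free medium, and give some explants PEG alone. If growth drops or those explants respond, ultracentrifuge 25% serum at 120,000 × g for 18 hours. If neither happens, make your exosomes in the PEG-treated serum.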